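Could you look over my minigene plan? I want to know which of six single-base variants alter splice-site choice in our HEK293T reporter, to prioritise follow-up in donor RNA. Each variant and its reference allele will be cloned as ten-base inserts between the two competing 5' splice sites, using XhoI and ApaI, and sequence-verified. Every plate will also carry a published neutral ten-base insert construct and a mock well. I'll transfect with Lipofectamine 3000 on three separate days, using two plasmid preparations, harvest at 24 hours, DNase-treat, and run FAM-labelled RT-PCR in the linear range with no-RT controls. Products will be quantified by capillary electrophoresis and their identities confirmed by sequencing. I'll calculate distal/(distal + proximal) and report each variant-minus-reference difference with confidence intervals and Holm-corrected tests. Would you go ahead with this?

My first question is whether ten bases can say anything useful outside their native gene. An insert that short loses distant regulatory elements and RNA structure, and HEK293T cells may lack splicing factors present in donor tissue. That would matter if you were declaring variants harmless or pathogenic. However, you are asking which ones shift this reporter, with donor RNA to follow, so the claim fits the assay.

Next I consider the cloning junctions. The XhoI and ApaI sequences could combine with an insert to create a regulatory motif, and inserting anything changes the distance between the splice sites. Each variant is compared with its own reference at identical length and with identical flanks, though, so spacing cannot explain a difference. A motif spanning a junction remains possible, but that is an ordinary false lead that donor RNA would expose. The neutral insert also shows whether a reference allele already pushes splicing towards an extreme.

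I then wonder whether the measured ratio could be distorted. The shorter distal product may amplify more efficiently, but linear-range PCR limits this, and both alleles share the same product sizes. An end label gives one fluorophore per molecule, so longer products are not brighter. The insert remains only in the proximal transcript, so a variant could alter its stability, although I see nothing here that makes this especially likely. A newly created splice site should appear as an unexpected peak, which sequencing would identify. DNase and no-RT controls address plasmid carryover, while the mock well covers background products. Finally, taking the ratio within each sample largely cancels transfection efficiency, and separate days and preparations would reveal any remaining drift.

None of these concerns undermines the comparison you want to make, so I would go ahead as planned. I am fairly confident it will identify variants that shift splice-site choice in this reporter, and the remaining risk, that native context behaves differently, is what your follow-up tests.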